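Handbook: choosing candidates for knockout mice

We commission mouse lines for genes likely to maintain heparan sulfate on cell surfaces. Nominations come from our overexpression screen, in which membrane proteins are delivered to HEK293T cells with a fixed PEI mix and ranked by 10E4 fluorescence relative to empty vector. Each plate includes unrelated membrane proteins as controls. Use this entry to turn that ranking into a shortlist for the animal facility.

1. Treat the ranking as provisional. PEI draws heparan sulfate proteoglycans off the surface, so proteins that oppose it can outrank every control at the same dose. Such a hit may say little about a mouse that never encounters PEI.
2. Retest candidates, vector and a control protein with both Lipofectamine and PEI. Include untreated cells to locate the resting level, and collect everything together without trypsin.
3. Require the lipid vector control to stain like untreated cells, or the retest may share the original problem. If it fails, use electroporation or inducible lines.
4. Check surface expression with a probe that does not bind heparan sulfate, so that poor delivery is not mistaken for reagent dependence.
5. Rerank by R = candidate / vector in the lipid arm, using background-subtracted medians. To show reagent dependence, list log(R with PEI) − log(R with lipid) and its confidence interval across independent transfections.
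6. Shortlist candidates that exceed their controls and untreated cells with both reagents. File those that only restore PEI-treated cells toward baseline as PEI-dependent. Evidence for such protection is sparse, so retest before discarding any hit.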